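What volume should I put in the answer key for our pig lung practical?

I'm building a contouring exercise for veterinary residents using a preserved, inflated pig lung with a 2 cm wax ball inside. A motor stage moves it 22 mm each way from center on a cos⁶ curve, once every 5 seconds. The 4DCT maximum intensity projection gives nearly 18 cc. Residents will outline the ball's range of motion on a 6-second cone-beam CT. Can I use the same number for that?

Best answer: Expect them to draw only about 5 cc, even though your 18 cc is right for the real path. The ball's static volume is V = πd³/6 = 4.2 cc, and with amplitude A = 2.2 cm it sweeps V + πd²A/2 = 18 cc.

Fitting a breath inside the scan isn't enough. Your stage keeps the ball near exhale for much of the cycle, and the quick trip to inhale registers at only a few angles, leaving streaks too dim to outline. For a 2 cm ball, the contour stays essentially complete up to 10 mm amplitude. By 15 mm it has dropped to around 1.2V, and further travel adds almost nothing.

Those figures apply to lung phantoms and may shift in preserved tissue, so try it before class. Use a −600 HU threshold, tidy the streaks in a fixed lung window, and compare with a 60-second scan and your 4DCT.

I'd put both numbers in the key, labeled as visible volume and true envelope. Warn the residents that the small outline can look dense and convincing while missing about 70% of the swept volume.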